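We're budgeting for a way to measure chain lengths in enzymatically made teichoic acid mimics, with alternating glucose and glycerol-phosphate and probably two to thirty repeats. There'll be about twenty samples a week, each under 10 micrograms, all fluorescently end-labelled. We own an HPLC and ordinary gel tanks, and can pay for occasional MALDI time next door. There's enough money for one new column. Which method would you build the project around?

I'd build it around 20 to 30% polyacrylamide gels in TBE, starting at 25%. Image the label, with unextended acceptor and a reference mixture on every gel. One label per chain makes signal roughly proportional to the number of molecules. Check that you have a suitable imager and that your shortest products separate.

Anion exchange may fail at the short end of your range. With galactose and glycerol-phosphate on CarboPac PA100, the sugar shortens retention and the phosphate lengthens it, so chains of five or so repeats can elute with the acceptor. Glucose or another column may behave differently, so test known short products on a borrowed column before buying.

For longer chains, I'd try a column designed for oligonucleotides, such as a 4 × 250 mm DNAPac PA200, with a guard if affordable. You'll need gradient pumping and a fluorescence detector, or a strongly absorbing dye. Twenty samples is one overnight run. Start at 1 mL/min in 20 mM Tris, pH 8, running from 0 to 0.6 M NaCl over 40 minutes, followed by a 1 M wash. Flatten the gradient where longer chains crowd together, and add 10 to 20% acetonitrile if the dye causes tailing. Remove protein and inject about 10 to 50 pmol. Flush with water afterwards, because chloride corrodes steel.

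Spend the MALDI time on identifying two or three purified, desalted products in negative mode, then count along the gel ladder from those wherever single repeats resolve. Don't count HPLC peaks outward from the acceptor. MALDI underrepresents long chains, so don't use it for distributions. Keep aliquots of that assigned mixture to run with every batch.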